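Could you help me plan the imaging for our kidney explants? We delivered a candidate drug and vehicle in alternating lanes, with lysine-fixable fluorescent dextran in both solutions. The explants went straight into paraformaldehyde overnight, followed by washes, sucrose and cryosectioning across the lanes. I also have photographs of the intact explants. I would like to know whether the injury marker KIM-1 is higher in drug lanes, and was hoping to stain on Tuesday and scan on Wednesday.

The standard workflow is to rehydrate, stain and scan everything together, and its weakness is that a mobile marker can shift during wetting. That matters when live tissue was labeled with Hoechst or SYTOX Green, which can spread to all nuclei and should be imaged dry first. Your dextran carries lysines that paraformaldehyde crosslinks to surrounding proteins. The retained marker is covalently anchored, so keep your schedule.

1. On Tuesday, rehydrate, block and stain for KIM-1 as usual. Add a nuclear counterstain if useful, and mount.
2. On Wednesday, capture dextran and KIM-1 together across whole sections with constant settings.
3. Locate lane centers from the dextran alone, checking them against the device spacing and your photographs.
4. Place strips of identical width and depth at those centers, and calculate KIM-1-positive area divided by tissue area.
5. Compare drug and vehicle lanes within each explant.

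Do not treat the intervening tissue as unexposed. To confirm that your lanes are far enough apart, deliver the highest dose through an isolated lane and measure how far the response extends.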